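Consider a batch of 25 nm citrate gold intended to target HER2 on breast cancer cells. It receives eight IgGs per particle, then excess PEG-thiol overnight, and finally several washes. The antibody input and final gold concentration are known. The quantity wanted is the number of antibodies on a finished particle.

Washing discards whatever has detached, so loading equals 8f, where f is the fraction retained. Adsorbing first and below saturation does not make f equal one. Thiol probably competes for occupied gold too, and f can approach zero, leaving nothing detectable.

It follows that IgG needs its own gold-sulfur bond. React it with orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 per IgG) before adding gold. Then f is roughly 0.5, predicting four antibodies.

Retention is inconsistent across labs, so measure stripped protein by gel, with and without linker, and calculate loading as (protein mass / molar mass) / moles of particles.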